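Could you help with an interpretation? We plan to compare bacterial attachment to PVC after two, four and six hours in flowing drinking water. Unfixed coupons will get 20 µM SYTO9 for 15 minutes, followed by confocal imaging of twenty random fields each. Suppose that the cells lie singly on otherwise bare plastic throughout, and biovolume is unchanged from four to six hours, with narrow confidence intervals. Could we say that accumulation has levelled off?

A flat signal from an externally applied stain raises the question of access, since anything buried beyond its reach goes uncounted. In older pipe biofilms, even at 10% coverage and under 80 µm tall, clusters can stain only on the outside, probably because dye penetrates poorly. Biovolume can then miss a four- to tenfold rise in cells, which is why such films need orthogonal views and counts or ATP.

That error requires cells to be buried among others. Yours would each be directly bathed in dye, so new arrivals would add fluorescent volume just as earlier ones did.

So yes, you could report no appreciable net accumulation over that interval. Keep your staining as planned, and calculate biovolume per area as foreground voxels times voxel volume, divided by imaged area.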